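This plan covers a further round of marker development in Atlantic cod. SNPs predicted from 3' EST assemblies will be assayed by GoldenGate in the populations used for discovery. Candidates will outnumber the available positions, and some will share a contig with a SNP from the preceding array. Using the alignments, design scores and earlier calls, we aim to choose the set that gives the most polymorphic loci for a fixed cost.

Eligibility will require four or more reads and a minor allele frequency exceeding 25%. Contigs that have yet to supply a marker will then be separated into untried, failed and monomorphic groups.

Untried and failed contigs will share top priority, with a new SNP selected wherever the earlier assay failed. Each group converts about one assay in two into a marker. Monomorphic contigs convert about one in three. Rejecting every earlier disappointment would therefore lose good candidates, while retrying all of them equally would raise the cost per marker.

Expected markers will be calculated as (U + F)/2 + M/3, where U, F and M are the assays allotted to the three groups. Candidates hand-picked by annotation will be counted separately, at about one marker per four assays. The rates come from a single cod array and are not established for third attempts, so we will report our own yield by group.

M will be kept at zero unless a particular gene is needed or the other two groups are exhausted.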